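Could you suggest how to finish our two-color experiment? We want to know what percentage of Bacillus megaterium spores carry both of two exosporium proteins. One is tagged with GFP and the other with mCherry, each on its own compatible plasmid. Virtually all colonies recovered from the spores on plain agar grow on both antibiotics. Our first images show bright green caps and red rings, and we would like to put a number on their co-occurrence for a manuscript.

Rebuild the strain before you estimate that percentage. Two plasmids give a mixture of doubly labeled, singly labeled and dark spores, so your number could mostly describe the constructs. Even retention above 99% does not predict labeling. Resistance requires only a marker in a viable spore, whereas fluorescence requires expression in the mother cell, followed by maturation, assembly and lasting attachment.

1. Integrate both fusions in tandem, in single copy, at a neutral locus such as the amylase gene, with a terminator between them. Expect weaker signal but more consistent labeling, typically above 90% for an individual fusion.

2. Give each gene its own native promoter and ribosome binding site, since swapping these can swap localization patterns.

3. Choose about 300 spores in brightfield before viewing either color. Set thresholds with untagged spores and check bleed-through with single-color strains. Classify each spore as green, red, both or neither.

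4. For each class, report p = count/n, where n is all spores scored, and the standard error sqrt(p(1 − p)/n). Repeat with independent preparations, and tabulate caps and rings separately among labeled spores.

5. Score the plasmid strain in the same way, measuring retention in that batch. Darkness beyond the drug-sensitive fraction is not marker loss, and you should not call it natural variation without support from the integrated strain. Compare patterns too, as extra copies sometimes broaden them.

6. Image sporulating cells to separate absent expression from failed assembly or later loss. Move the tag to the other end if signal stays cytoplasmic, and test unfused fluorescent proteins for adsorption.

7. Check that each fusion rescues its deletion mutant, alongside the untagged gene.

The evidence comes from exosporium proteins in one species, and neither the size nor the cause of the plasmid-associated dark fraction is established, so rely on your own counts.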